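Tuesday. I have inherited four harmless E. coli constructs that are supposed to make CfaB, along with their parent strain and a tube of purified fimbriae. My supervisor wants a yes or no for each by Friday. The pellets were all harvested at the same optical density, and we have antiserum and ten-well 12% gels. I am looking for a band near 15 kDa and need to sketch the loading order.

A quick call based on matching the pure fimbriae could give me four false negatives. CfaB can travel more slowly amid whole-cell lysate, leaving the very same protein higher on the blot. My reference needs those surroundings too.

I will therefore stir fimbriae into parent lysate before the sample buffer goes in, at roughly the signal I expect from the constructs. My first gel will hold ladder, fimbriae alone, spiked parent, two constructs, spiked parent again, the other two constructs and untouched parent. Every lysate lane gets equal cell equivalents. The standard is native and untagged, so it ought to match once mixed.

A construct earns a yes if its band is level with the neighbouring spike and missing from untouched parent. I have no dependable figure for the offset from pure protein, so I will repeat the gel to set my tolerance. Any borderline lysate gets fimbriae added directly: one darker band would reassure me, while a lasting doublet would suggest incomplete processing or degradation. Friday's answer will cover production only, with surface display still untested.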